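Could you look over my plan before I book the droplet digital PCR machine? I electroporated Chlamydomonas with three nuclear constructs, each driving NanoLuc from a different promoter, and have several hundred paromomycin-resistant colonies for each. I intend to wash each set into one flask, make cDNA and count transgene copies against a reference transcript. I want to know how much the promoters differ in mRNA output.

Assay individual colonies for luminescence before you combine anything. After random integration, anywhere from under 5% to about 80% express, and silent clones often dominate. They can dilute the transcript toward background, hiding differences that luciferase still detects. Counting droplets does not undo that dilution.

Grow about 160 randomly chosen colonies per promoter in 200 µL TAP for three days. Subtract the parent strain's luminescence, divide by chlorophyll fluorescence and record the fraction above background.

If positives are scarce, expand and retest each promoter's five brightest clones, mix equal cell numbers and prepare DNase-treated RNA. If most clones of all three express, your flasks may suffice. Divide transgene copies by reference copies, compare promoters, and replicate with independent transformations.

Label enriched results as comparisons of top expressers, and give the fraction expressing and unselected pool luminescence separately.

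The evidence for this problem is thin, comes from RT-qPCR and varies between labs. Check it by running an unscreened flask too, seeing which samples stand clear of parental and no-reverse-transcriptase controls.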